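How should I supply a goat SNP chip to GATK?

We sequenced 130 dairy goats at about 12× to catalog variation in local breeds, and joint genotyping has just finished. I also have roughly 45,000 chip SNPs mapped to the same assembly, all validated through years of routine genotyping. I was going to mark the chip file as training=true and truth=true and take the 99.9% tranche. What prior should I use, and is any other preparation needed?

Best answer: Before choosing a prior, remove the chip sites that your own reads measure badly. A real SNP can genotype perfectly on a chip yet have ambiguous mapping or strand bias in sequencing. Recalibration uses your VCF's annotations at that position, so it would learn those faults as acceptable. Your tranche must also retain 999 of every 1,000 truth sites, which drags the threshold down and admits many probable errors elsewhere.

1. Pull the chip positions out of your raw joint VCF with their annotations.
2. Discard records with QD < 2, FS > 60, MQ < 40 or SOR > 3. Plot the distributions to confirm these limits suit your data, and count what remains.
3. Supply the remainder as both training and truth. The prior is −10 log10(1 − p), or about 13 for 95% confidence.
4. Recalibrate the unfiltered callset and begin at 99.9%.

The size of the benefit in goats is uncertain. Compare breed clusters and linkage disequilibrium decay with stringent calls from your best-covered animals. Blurred clusters or faster decay are reasons to try a stricter tranche.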